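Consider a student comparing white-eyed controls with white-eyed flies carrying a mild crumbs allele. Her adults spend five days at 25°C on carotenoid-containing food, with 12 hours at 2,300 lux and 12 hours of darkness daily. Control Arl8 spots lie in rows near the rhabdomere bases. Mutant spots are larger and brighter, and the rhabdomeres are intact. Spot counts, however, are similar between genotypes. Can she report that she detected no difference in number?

When you see no difference in this assay, ask how the flies were lit. The early crumbs phenotype needs light, probably because rhodopsin turnover puts demand on the lysosomes. At a few hundred lux, you risk a false negative, and your warning would be controls with neither orderly rows nor many clusters.

Now look at her conditions. She used 2,300 lux, within the 2,100–2,500 range that reveals this phenotype, and she gave the 12-hour nights that let this mutant stay intact for ten days. Her controls have rows, and her mutants show the size and intensity change. Light was plainly sufficient.

So yes, she reports the counts as they stand. She summarizes each fly, since stacks from one retina are not independent, and gives the genotype difference with a confidence interval. Spot number is not expected to separate these genotypes, and she has no reason to turn up the lamps.

Were she to switch mutants, she would pilot brightness and duration and inspect the rhabdomeres again, because some degenerate under gentler cycles. For these flies, she can start writing.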